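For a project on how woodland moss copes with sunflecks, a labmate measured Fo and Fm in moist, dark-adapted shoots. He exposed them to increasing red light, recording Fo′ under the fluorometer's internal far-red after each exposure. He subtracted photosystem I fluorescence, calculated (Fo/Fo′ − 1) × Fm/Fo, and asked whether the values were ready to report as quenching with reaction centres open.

The formula is right, but he has assumed that the measuring light stayed constant. Internal far-red can make it slightly brighter, raising Fo′ alone. With Fo and Fo′ so close together, a percent or two can erase a substantial share of the answer.

He should replace the moss with a non-living fluorescent reference, leave the settings alone, and divide its signal with far-red by its signal without. After checking a non-fluorescent blank for offsets, he should divide his raw far-red readings by that factor, then redo the photosystem I subtraction and the calculation.

I would also ask for a recovery series with actinic light off and centres equally and almost fully reopened. Every half minute for five minutes, he should record F′ and immediately pulse for Fm′. Using corrected values from one sample at a time, the slope of Fm/F′ − 1 against Fm/Fm′ − 1 estimates open relative to closed quenching at practically the same moment. It should reproduce his direct ratio. Arabidopsis ratios may not hold in moss, so this internal agreement is his better test.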